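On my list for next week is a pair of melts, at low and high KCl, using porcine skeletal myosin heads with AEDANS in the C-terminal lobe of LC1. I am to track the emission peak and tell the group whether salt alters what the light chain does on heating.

I cannot take blue to mean buried, because this chain is about 5 nm bluer simply for being off the head. For each salt, I need labelled LC1 alone, cleared of loose dye, scanned repeatedly beside unheated heads under matching conditions and then heated.

If it is ever bluer than those heads, either release or burial could lie behind a step. I will claim release only with separate evidence that it happens then and is extensive enough. Until then, I will tell the group how salt affects a thermal change near the dye.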